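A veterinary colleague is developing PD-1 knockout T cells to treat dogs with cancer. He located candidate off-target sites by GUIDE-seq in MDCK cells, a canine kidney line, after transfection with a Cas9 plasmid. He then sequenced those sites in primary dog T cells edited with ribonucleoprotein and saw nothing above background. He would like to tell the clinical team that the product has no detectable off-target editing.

That announcement would mistake a few clean loci for a clean product. Tag capture misses some cuts, and the sites most susceptible in T cells may never appear in a kidney line. He should search the dog genome, tolerating up to three mismatches in the 19 bases closest to the PAM, and deep-sequence all predictions plus his original hits in T cells prepared as for treatment. Unedited cells from each dog set the background. Evidence for such misses is limited and comes from human cells, so he should check directly and report the sites tested and his detection limit.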